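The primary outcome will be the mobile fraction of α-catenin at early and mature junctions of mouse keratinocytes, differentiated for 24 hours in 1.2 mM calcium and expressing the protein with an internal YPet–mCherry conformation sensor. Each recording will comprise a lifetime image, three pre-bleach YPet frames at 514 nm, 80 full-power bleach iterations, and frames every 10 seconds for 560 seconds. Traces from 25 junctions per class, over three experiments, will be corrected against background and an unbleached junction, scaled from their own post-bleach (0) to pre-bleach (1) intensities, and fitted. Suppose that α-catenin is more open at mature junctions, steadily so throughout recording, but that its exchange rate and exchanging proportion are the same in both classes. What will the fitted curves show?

Fluorescence recovery follows the replacement of bleached molecules by unbleached ones. The YPet signal is the number of fluorescent molecules multiplied by their average brightness, and energy transfer to mCherry lowers that brightness. If opening reduces transfer, mature junctions will have a longer donor lifetime and give more YPet signal per molecule.

Could that extra brightness look like extra recovery? It would have to change during the recording, for example through incoming molecules opening slowly over minutes. Here the conformation is steady within each class, so the same brightness factor multiplies both the signal lost and the signal regained. Scaling each trace between its own post-bleach and pre-bleach values cancels that factor. Any difference in bleach depth, or brightening of surviving donors whose acceptors were bleached, is likewise absorbed into the post-bleach starting point, from which the exchanging pool returns to its original brightness.

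The fitted curves should therefore overlap within experimental scatter, with the same half-time and the same plateau, giving equal mobile fractions at early and mature junctions. The conformational difference will appear in the lifetime images taken before bleaching. We will read the two results together as α-catenin adopting a more open state at mature junctions without a change in how quickly it exchanges, or in how much of it exchanges over 560 seconds.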